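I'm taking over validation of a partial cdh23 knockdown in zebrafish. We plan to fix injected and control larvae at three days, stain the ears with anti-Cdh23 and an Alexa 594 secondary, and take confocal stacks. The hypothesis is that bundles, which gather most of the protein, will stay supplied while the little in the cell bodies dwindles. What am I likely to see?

The whole predicted change falls where there is least to measure. Two amounts that are both too small to detect look equal, however different they are. If the hypothesis is right, I'll get labelled bundles and unlit cell bodies in both groups, and might write off a working knockdown.

Conjugated secondaries leave even wild-type cell bodies blank for Cdh23, so that comparison needs an amplified stain. I'll split the larvae, keeping Alexa 594 for bundles. The rest get biotinylated secondary (1:250, overnight), avidin-biotin-peroxidase (25 minutes) and fluorescent tyramide (1:50, about 20 minutes). First I'll make sure that control cell bodies give an unsaturated signal that drops in cdh23-deficient mutants and without primary. Only then will I compare injected and control larvae, developed side by side for the same time.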